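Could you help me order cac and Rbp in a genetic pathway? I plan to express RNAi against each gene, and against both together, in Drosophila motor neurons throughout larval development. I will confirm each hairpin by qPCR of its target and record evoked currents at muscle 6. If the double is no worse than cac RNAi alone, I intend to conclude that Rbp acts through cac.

First measure cac, Rbp, unc-13 and Rim in every genotype, because your logic requires each single knockdown to remove one component. In these neurons, cac RNAi lowers Rbp mRNA and Rbp RNAi lowers cac mRNA, perhaps through shared regulation. Rbp RNAi also reduces Rim mRNA, roughly halves unc-13 mRNA and strips about two-thirds of Unc-13A from active zones. Your double could therefore resemble a single simply because their losses already overlap, which target-only qPCR would conceal.

1. Match controls for driver, insertion site and transgene number, and add unc-13 RNAi as a benchmark.
2. Sort the neurons and run efficiency-corrected qPCR on those four genes and an unrelated one, normalizing to αTub84B and EF1α. Use enough independent collections to detect a 30–50% decrease.
3. Stain for the partners and sum their signal within each Brp-marked active zone.
4. Where a partner falls, try restoring it, or seek another perturbation and verify what that one spares.

Describe any genotype with partner loss as a combined perturbation, and hold off placing Rbp upstream of cac until their contributions are separated.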